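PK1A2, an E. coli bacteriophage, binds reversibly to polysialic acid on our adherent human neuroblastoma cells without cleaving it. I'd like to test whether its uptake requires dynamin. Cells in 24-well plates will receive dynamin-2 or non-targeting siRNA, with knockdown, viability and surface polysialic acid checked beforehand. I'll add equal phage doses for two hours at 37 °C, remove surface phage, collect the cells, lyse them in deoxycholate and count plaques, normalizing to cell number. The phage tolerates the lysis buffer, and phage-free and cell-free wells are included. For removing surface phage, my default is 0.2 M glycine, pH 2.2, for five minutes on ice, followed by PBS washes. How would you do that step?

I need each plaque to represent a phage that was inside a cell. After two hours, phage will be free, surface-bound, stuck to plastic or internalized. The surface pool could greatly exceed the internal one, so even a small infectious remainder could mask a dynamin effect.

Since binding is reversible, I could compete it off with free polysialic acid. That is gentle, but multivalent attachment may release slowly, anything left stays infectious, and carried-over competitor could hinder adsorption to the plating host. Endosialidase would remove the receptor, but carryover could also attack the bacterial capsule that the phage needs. Those drawbacks need comparing with what glycine would leave behind, and in what state it would leave the cells. Acid must loosen several attachments at once or kill a sturdy particle, all while sparing a delicate plasma membrane. I have no fact showing that it can. Reversibility does support competition, since free polymer can occupy each binding site as it lets go. Fresh rounds should help with slow release, and washing and dilution should deal with carryover.

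That makes competition plausible, but actual stripping efficiency has to be measured. The experimental evidence, modest as it is, is that acid removes PK1A2 incompletely and changes neuroblastoma morphology, while soluble receptor takes off the detectable surface phage and leaves the cells looking normal.

So I'll replace the glycine with 1 mg/mL colominic acid, the soluble form of polysialic acid, in culture medium. After two medium rinses, the cells get three fresh five-minute incubations at 37 °C, then five PBS washes before collection. Matched samples with lysis omitted will give an extracellular titer to subtract for each siRNA. In the first run, I'll also confirm that cells loaded at 4 °C strip to counts far below those loaded at 37 °C.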